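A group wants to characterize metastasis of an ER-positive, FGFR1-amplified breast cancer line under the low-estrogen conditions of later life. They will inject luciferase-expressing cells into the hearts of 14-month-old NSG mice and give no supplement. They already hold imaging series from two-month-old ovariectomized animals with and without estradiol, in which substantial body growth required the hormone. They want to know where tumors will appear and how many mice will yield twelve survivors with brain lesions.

Most people would copy the rates from the young unsupplemented group, reasoning that the same cells in equally low estrogen will behave alike.

Consider how those rates arise. Injection scatters cells through the arterial circulation, and a lesion appears wherever a cell lodges and the surrounding tissue supports its growth. Incidence is therefore a function of line, organ, hormone supply and host. The existing data varied hormone while holding host age fixed, so they contain no information about age.

That missing variable matters greatly. Aged mice can support such a line both inside and outside the brain without estradiol. Growth persists after ovariectomy, so leftover ovarian output does not account for it. The design follows in five steps.

1. Because age and hormone are distinct inputs, compare young ovariectomized mice with and without estradiol against aged mice with and without ovaries.

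2. Because cells reach the whole body, prepare for extracranial tumors in nearly every aged animal. Measure head and body separately over several months, and define systemic humane endpoints, which may arrive before the brain readout.

3. A useful mouse must survive, with probability s, and then have brain lesions, with probability p. The expected yield is N × s × p, so k affected survivors require N = k/(s × p). Allowing about a third to die of age-related causes, take s = 0.65 and provisionally p = 0.8. Then 12/0.52 rounds up to 24 mice per aged group, or 29 for 90% binomial assurance.

4. Because these inputs rest on thin evidence, mostly from one line, refine them in an aged pilot, counting early removals for body burden as losses.

5. Because light locates tumors poorly, require a rising signal above tumor-free background, count parenchymal lesions blind in spaced brain sections, and examine organs ex vivo.

Any resulting growth shows that supplementation is unnecessary in that host. Non-ovarian estrogen remains, so complete independence is unproven.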